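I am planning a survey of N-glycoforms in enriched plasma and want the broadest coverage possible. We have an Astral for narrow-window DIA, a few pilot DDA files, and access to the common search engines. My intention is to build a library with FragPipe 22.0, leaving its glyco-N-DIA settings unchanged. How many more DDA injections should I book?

Spend that time on DIA replicates and search them directly in Byonic. No number of DDA injections will complete your planned library, because its export discards glycans lacking a UniMod identifier. Expect to keep little more than half of what you identify, even with a generous glycan database.

Let your pilot files set the precursor range. A reasonable start is m/z 955–1655, with 3 Th windows, 4 ms injections and 30% normalized collision energy.

Have Byonic calculate mass and charge from MS1 for up to two precursors per scan. Set tolerances of 10 ppm for precursors and 20 ppm for fragments, filter each run to a 1% false discovery rate, and keep matches that recur across replicates. The apparent substitutes do poorly. DIA-Umpire followed by MSFragger may give a quarter of the depth, and MSFragger reading DIA as DDA gives almost nothing.

Evidence for this ranking is thin, and engines control errors differently, so compare routes on your own files. Byonic can miss library hits, and its peptide-level error control does not validate glycans. Examine Y ions for any assignment that matters.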